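What if something is broken before you start experimenting on it?

The liver cancer line HepG2 has barely any messenger RNA for NSD1, an enzyme that most cells use to mark their chromosomes. Suppressing it there probably achieves little, and an investigator may wrongly decide that other enzymes cover for it.

A laboratory cricket colony can carry a large deletion in the clock gene period. Unedited animals with two such copies behave like knockouts, so deliberate editing seems to matter less than it does. Both backgrounds are accepted as complete while already missing something.

Exercise

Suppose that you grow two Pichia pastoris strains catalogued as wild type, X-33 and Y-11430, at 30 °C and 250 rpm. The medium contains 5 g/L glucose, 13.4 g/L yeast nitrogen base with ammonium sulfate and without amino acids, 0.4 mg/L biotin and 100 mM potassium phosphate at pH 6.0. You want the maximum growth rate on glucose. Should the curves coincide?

Solution

Only a catalogue description suggests that they should. Domesticated stocks can lose capacities unnoticed, and the loss emerges when an assay depends on them.

X-33 corresponds to the cell line or the colony, and histidine synthesis to the function taken for granted. It derives from the auxotroph GS115, and has glycine in place of the conserved cysteine 557 of His4. Unlike a deleted gene, this one still works a little. Expect X-33 to grow but trail Y-11430, by an amount you must measure. Taking its rate as the maximum would understate what glucose supports.

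Because the missing product is a nutrient, you can supply it. Add 40 mg/L filter-sterilized L-histidine to both preculture and main culture, and compare with zero and 80 mg/L. Take the exponential slope of ln(OD) from hourly samples, accepting the dose when doubling no longer raises it. Y-11430 should respond little. A gap may remain, since X-33 inherited over 70 other mutations, so quote Y-11430 (CBS7435) for the wild-type value.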